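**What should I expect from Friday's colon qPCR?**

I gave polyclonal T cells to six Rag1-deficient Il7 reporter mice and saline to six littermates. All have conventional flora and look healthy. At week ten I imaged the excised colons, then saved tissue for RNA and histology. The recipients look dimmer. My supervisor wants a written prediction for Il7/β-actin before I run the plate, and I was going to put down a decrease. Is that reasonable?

**Best answer:** I would predict a modest increase. Your saline controls have surplus IL-7, which enlarges the epithelium that produces it. T cells consume that surplus, and by week ten the overgrowth should have receded. The camera registers the missing cells, but qPCR largely ignores them because their Il7 and β-actin disappear together.

What qPCR mainly reflects is expression in the remaining cells. IL-7 receptor signaling appears to hold Il7 down, so removing the surplus should let the message recover.

Before Friday, do the following:

1. Measure crypt height, producers per crypt and the Ki67-positive fraction. All should be lower in recipients.
2. Express light and producer number as fold changes relative to saline, and divide the first by the second. A value above one predicts higher Il7/β-actin.
3. Look for colitis, since infiltrating cells add reference RNA and can pull the ratio down.

Findings from other groups are mixed, so treat this as a prediction to test on your tissue. Attributing a rise to feedback would also take Rag-deficient hosts lacking the IL-7 receptor, which should start high and stay unchanged after transfer.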